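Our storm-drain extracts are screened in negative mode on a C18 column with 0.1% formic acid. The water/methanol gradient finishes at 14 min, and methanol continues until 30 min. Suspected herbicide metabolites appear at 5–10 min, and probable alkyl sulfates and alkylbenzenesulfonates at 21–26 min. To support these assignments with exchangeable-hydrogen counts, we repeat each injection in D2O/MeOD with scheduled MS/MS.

A hasty report would list the detergents as undetected because their usual windows were empty. Such long-tailed surfactants can move from the methanol hold to near the gradient's end in D2O/MeOD, up to roughly ten minutes sooner.

1. Cover all hold peaks from 12 to 28 min for both acquisition and pairing. This catches those that advance and those that stay.
2. Look at 14–17 min first, where displaced detergents should cluster as sharper peaks. Check these full scans before prolonging the run.
3. Keep the metabolites at ±0.4 min initially, because gradient peaks barely move.
4. Enter [M−D]⁻ at the normal m/z plus (n−1) × 1.00628, where n counts the neutral molecule's hydrogens on O, N or S. With only one acidic hydrogen, the ion's mass is unchanged. Isolate about 1 m/z.
5. Establish identity through exact mass, fragments and orderly homologue shifts, because retention alone cannot.
6. Measure dodecyl sulfate and a later surfactant standard in both eluents before trimming windows. The shift is unexplained and known from a single laboratory, so ours may differ.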